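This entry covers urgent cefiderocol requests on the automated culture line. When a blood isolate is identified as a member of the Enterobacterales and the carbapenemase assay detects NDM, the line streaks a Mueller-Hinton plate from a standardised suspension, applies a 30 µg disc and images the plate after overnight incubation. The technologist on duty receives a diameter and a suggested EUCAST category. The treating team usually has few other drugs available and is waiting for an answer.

1. Set up broth microdilution alongside the plate, because waiting for the zone can cost a day.
2. Accept a disc result only if it is susceptible and outside the area of technical uncertainty. **Hold all others, including smaller zones.** NDM producers with such zones are often susceptible in broth, and a premature report could remove a needed treatment. Automated streaking does not correct this.
3. Use iron-depleted, cation-adjusted Mueller-Hinton broth, since iron affects uptake. Check EUCAST warnings before substituting a validated kit.
4. To keep results comparable with breakpoints, incubate 5 × 10⁵ CFU/mL in air at 35 ± 1°C for 18 ± 2 hours.
5. Take the first well with a button below 1 mm or faint haze as the endpoint, because trailing can inflate readings. Report ≤2 mg/L as susceptible and higher values as resistant, following the current table.
6. Log both results and refer some disagreements to the reference laboratory. Evidence across disc and agar brands is limited, and kits also err.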